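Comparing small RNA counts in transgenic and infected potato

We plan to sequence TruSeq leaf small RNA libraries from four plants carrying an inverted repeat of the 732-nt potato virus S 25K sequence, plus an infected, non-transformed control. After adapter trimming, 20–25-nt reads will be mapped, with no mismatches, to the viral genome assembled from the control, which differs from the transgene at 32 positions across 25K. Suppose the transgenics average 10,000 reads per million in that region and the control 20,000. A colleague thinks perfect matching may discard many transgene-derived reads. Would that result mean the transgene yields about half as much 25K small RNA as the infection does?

At face value, 10,000 against 20,000 reads per million suggests that the transgene yields half as much. However, the control reads are being matched to their own sequence, while any transgene read spanning one of the 32 differences is discarded.

That loss is likely to be large. The sequences differ at 4.4% of positions, or about one in 23 nucleotides, which is the length of a read. If the differences are scattered randomly, the chance that a 21-nt read avoids them all is roughly 0.956 to the power of 21, or 39%, falling to about 34% for 24-nt reads. Your 10,000 could thus represent roughly 25,000–30,000 reads per million. The exact loss depends on whether the differences cluster and where the small RNA hotspots lie.

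Remap the transgenic libraries to the actual transgene sequence, and compare them with control reads mapped to the same 732-nt stretch of the virus. Your colleague is right: this result would not establish a halved yield, and the transgene may produce as much as the infection or more.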